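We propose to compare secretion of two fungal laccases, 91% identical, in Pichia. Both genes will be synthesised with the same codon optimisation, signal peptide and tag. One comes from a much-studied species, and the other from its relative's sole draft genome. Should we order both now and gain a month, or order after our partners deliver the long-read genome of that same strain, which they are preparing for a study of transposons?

Review: Codon bias is the obvious objection, but optimising both genes alike deals with it. My concern is that one design rests on a single reading of a genome. Synthesis reproduces whatever the record says, and sequencing the insert only confirms that the copy is faithful. A mistake that keeps the reading frame gives a full-length, convincing protein that may hardly express.

Here the draft genome is that lone source. It may well be right, but if it is wrong at a structural residue, you could discard a good enzyme as a poor secretor.

This trap exists in the RefSeq entry for rhesus lymphocryptovirus glycoprotein H, where a probable assembly error near residue 614 preserves the frame, removes a cysteine and severely impairs expression. One gene is thin evidence, but it shows that high identity and matched constructs cannot predict equal yields from an unchecked reference.

Take the second course. When the new genome arrives, align both versions of the laccase with several homologues and inspect every differing residue, especially lost cysteines, new prolines and mismatches beside a gap. Order the version supported by both the new reads and conservation. If the versions disagree and you want to know the cost, express both beside the other laccase.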